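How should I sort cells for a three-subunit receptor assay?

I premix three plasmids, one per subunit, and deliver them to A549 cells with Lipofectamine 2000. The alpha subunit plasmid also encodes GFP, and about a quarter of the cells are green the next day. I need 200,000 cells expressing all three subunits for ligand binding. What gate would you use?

Most people would collect the green cells, but a substantial minority will probably lack a subunit. Despite taking up thousands of plasmid copies, perhaps only half of expressing cells detectably express all three plasmids. Don't count on extra DNA to fix that.

Give each plasmid its own color, compensate with single-plasmid transfections, and set each threshold using cells given everything except that plasmid. Collect live singlets above all three thresholds. The evidence for that proportion is narrow, so measure your triple-positive fraction in a pilot and scale up from it.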